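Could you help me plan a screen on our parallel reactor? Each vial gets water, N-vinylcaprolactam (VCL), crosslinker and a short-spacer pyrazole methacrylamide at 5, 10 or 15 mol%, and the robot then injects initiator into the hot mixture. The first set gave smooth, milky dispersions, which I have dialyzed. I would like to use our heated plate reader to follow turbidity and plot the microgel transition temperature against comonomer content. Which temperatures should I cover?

Establish what each vial contains first, because every vial is a batch polymerization. Your fast comonomer has hydrophobic groups near the backbone and can form particles that leave VCL out. The 15 mol% vial may hold nearly pure comonomer polymer, with no transition to find.

Dry a portion of each product and record proton NMR of a known mass m, in grams, in deuterated chloroform with weighed benzyl benzoate. Choose a pyrazole peak above 6 ppm that avoids the standard. Comonomer moles n equal the standard's moles times the ratio of pyrazole to standard integrals, each taken per proton. Ignoring crosslinker, VCL moles are v = (m − nM)/139.2, where M is the comonomer's molar mass. Use n/(n + v) as your horizontal axis.

Next, compare hydrodynamic sizes at 20 and 50 °C, and reserve full turbidity ramps for responsive samples.

For VCL-poor vials, program the robot to inject comonomer about three minutes after initiator. Expect some enrichment to remain, and tune the delay by NMR. If you can change monomers, a long-spacer pyrazole methacrylate should track your feeds.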